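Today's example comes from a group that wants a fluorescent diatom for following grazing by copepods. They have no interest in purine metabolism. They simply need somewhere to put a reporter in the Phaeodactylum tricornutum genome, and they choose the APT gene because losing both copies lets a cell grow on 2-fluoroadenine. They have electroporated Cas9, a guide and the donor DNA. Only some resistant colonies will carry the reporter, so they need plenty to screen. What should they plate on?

They should use half-salinity L1 agar containing 10 µM 2-fluoroadenine together with 5 µg/ml adenine, after about two days without selection.

Many of you will want to cross out that last ingredient. You will tell me that the mutants have lost the enzyme for salvaging it, that they build purines from scratch, and that it might protect the cells we mean to kill. You might even try it on the parent strain and watch the culture suffer. But none of that tells you whether a newly edited cell will found a colony. With adenine present, considerably more of them do, and the drug still removes the unedited ones. Nobody knows why it helps.

The size of the benefit is not well established, so a first batch should be spread equally on drug plates with and without the supplement, alongside no-guide cells, which should fail on both. Wait at least a fortnight, restreak, and genotype both alleles. Then test separately for the reporter, because resistance only indicates that APT is broken. And please don't assume the recipe transfers to other algae.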